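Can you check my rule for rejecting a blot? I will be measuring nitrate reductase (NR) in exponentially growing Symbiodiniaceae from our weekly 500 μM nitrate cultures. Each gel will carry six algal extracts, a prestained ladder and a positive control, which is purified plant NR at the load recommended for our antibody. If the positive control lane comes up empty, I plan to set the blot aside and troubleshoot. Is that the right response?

Yes. An empty control lane misleads when the control is itself an extract of routinely grown Symbiodiniaceae, because those cells can show no NR on a technically sound blot. Yours is a known amount of purified enzyme. Nothing about the algae's nutrition can make it disappear, so starving and refeeding cultures would repair nothing.

If that lane is blank, work through the assay in the ordinary way.

1. Inspect the ladder and stain the membrane for total protein, paying attention to transfer around 110 kDa.
2. Confirm that the standard was diluted and loaded correctly, and try a fresh aliquot in case it has degraded.
3. Check the primary antibody's dilution and storage, and that the secondary matches its host species.
4. Test the detection reagent and imaging settings.

Probe the algal lanes for cytochrome f as well, since losing that signal too points towards a step the two detections share. Keep your rule, correct any fault, and rerun the same extracts once the purified enzyme shows up.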